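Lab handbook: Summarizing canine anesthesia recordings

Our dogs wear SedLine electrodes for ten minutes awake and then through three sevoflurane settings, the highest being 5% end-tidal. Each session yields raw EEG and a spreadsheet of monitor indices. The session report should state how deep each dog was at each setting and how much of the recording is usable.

1. Read raw EEG, suppression ratio and muscle activity at every setting, because low artifact cannot exclude heavy suppression.
2. Inspect flagged stretches before deleting any, because SedLine sometimes flags suppression in motionless dogs.
3. Keep nearly flat stretches with quiet muscles and acceptable impedance, because dropping them understates suppression. Check dose and blood pressure.
4. Pilot each protocol, because evidence is thin. Average artifact at peak suppression may far exceed awake values with sevoflurane yet fall below them with isoflurane or propofol, for unknown reasons.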